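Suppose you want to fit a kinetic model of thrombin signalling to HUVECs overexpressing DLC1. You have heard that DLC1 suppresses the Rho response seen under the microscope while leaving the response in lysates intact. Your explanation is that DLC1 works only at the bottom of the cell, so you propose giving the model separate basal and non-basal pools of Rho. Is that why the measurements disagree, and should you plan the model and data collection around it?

**Question 1. Is the proposed explanation correct?**

It is likely, but it has not been demonstrated. The disagreement itself is real: in HUVECs, excess DLC1 prevents the basal Rho response to thrombin, while a rhotekin pull-down still reports efficient RhoA activation. Active Rho elsewhere in the cell may dominate the lysate. Alternatively, DLC1 might dampen Rho throughout the expressing cells chosen for imaging, with dim or negative neighbours supplying the lysate signal. Adhesion targeting cannot settle the matter, because the isolated cytoplasmic GAP domain also produces the block.

**Question 2. Which data should constrain the effect of DLC1?**

Use live imaging under either explanation, since a fit to pull-downs alone would wrongly assign DLC1 little or no effect. Express dT-2xrGBD at low levels in control, wild-type DLC1 and GAP-dead R677E cells. Record expressing cells by TIRF at 10-second intervals for 3 minutes before thrombin and 12 minutes afterwards. Follow the changing footprint, and run vehicle and inert membrane marker controls.

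For each cell, calculate F(t)/F0, where F(t) is mean footprint intensity and F0 is its prestimulus average. Compare groups at 2 minutes, expecting roughly 1.5 for controls and 1 for DLC1. Treat these traces as relative changes, because they give neither resting activity nor isoform identity.

**Question 3. What would justify two spatial pools?**

First count the expressing cells, and sort or select them if many are dim or negative. Then perform imaging and pull-downs on matched cultures at the same time after thrombin. If the pull-down now detects inhibition, it can supply data from enriched cultures. If only TIRF detects it, examine other membranes by confocal microscopy. Preserved sensor recruitment there would justify calling the effect basal-specific.

Fit the basal traces now, and add a pool that escapes DLC1 only if those checks support it.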